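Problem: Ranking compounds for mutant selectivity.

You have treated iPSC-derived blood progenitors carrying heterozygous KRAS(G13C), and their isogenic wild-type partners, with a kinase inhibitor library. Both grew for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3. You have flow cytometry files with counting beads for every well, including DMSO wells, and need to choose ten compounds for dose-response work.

Examine the DMSO wells before ranking anything. Mutants survive and cycle better than wild type in SCF plus FLT3L, but tend to yield fewer cells when IL-3 is present. In your medium, raw counts can therefore make an inert compound look selective.

1. Calculate cells = viable events × beads added / bead events.
2. Divide each treated count by the mean DMSO count for the same genotype.
3. Rank by the mutant fraction divided by the wild-type fraction. Favor low values where wild type is largely spared.
4. Retest leading compounds on equal numbers of sorted progenitors in SCF plus FLT3L with and without IL-3. Add replicates, because poor viability makes lean cultures noisy.

Rich medium remains reasonable for the primary screen. However, do not promote a compound merely because mutants have raised BCL-xL. That marker describes surviving cells and can be high in a population that is losing.

The evidence for this reversal is narrow, and laboratories report mixed results. Confirm its direction in vehicle wells from independent differentiations.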